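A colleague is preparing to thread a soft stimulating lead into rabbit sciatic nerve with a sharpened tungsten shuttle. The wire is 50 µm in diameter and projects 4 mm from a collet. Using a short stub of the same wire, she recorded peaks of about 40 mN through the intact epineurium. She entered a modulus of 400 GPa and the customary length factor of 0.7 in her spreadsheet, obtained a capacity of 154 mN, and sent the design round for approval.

A puncture peak arises as the tip presses into the sheath, loading the wire until the tissue gives. Throughout that loading, the point can skid around the nerve, or the nerve can roll aside. A stub tolerates this, but a long wire loses the sideways support that K = 0.7 assumes. Her nearly fourfold margin therefore does not justify approval.

She should start from the fixed-free condition, K = 2. With I = πd⁴/64, the buckling load π²EI/(KL)² becomes about 19 mN, an eighth of her figure and half the force needed. Some attempts may catch and enter, but she should expect others to bow.

Shortening the free length to about 2.7 mm just meets 40 mN. She should shorten it further to cover force scatter and diameter tolerance; 1.9 mm carries roughly twice that force. A thicker wire is another option, provided she remeasures its puncture force.

The evidence for this behavior is limited and comes from excised ganglia. She should therefore record video and force during repeated insertions into fresh nerve at her surgical angle, watching for bowing without the sudden force drop of puncture.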